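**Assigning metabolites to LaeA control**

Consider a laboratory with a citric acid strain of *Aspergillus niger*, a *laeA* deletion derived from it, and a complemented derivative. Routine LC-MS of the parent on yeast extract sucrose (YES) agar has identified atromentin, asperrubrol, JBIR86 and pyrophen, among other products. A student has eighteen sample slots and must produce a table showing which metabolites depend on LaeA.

A table drawn from YES alone would probably mislabel atromentin, asperrubrol and JBIR86 as independent of LaeA. All three need the regulator on Czapek yeast autolysate (CYA) agar, but YES circumvents that need for reasons still unknown. Since CYA supports nearly as many compounds, it is the better choice whenever only one medium is affordable.

The student should therefore give the first nine slots to triplicates of the three strains on CYA. The other nine can go to YES, which covers pyrophen and tests whether the bypass, established in only one lineage, holds in this background.

Plates are incubated without light for one week at 25 °C. Three plugs from each are extracted in ethyl acetate, dichloromethane and methanol, and the dried residue is dissolved in methanol for analysis. Both increases and decreases are scored, and complementation should reverse them. Culture pH is recorded because impaired acidification may contribute.

The finished table needs a separate column for each medium. Wherever neither parent nor mutant makes a compound, the entry should read "untested."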